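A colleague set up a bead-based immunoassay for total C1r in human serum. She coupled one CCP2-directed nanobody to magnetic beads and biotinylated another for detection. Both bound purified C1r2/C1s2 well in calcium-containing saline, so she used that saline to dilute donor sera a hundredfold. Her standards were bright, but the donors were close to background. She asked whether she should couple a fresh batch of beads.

Keep the beads and change the diluent. Serum C1r is packed into calcium-dependent C1, where these epitopes are probably hidden. Binding to tetramer without C1q cannot rule that out, and a hundredfold dilution cannot be trusted to release the protein. Prepare sera and standards in PBS containing 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, without calcium, to take C1 apart. Because support for this fix is limited, test serum and purified C1r with and without EDTA. Improvement in serum alone indicates that the epitopes were masked.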